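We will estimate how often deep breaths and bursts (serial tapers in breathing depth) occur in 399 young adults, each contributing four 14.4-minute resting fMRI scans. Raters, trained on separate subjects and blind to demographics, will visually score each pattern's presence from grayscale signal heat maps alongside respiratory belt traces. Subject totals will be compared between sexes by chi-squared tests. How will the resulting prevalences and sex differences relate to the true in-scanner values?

The belt responds to expansion of the body wall, while the heat map shows brain-wide signal changes, largely produced when ventilation alters carbon dioxide and blood flow. A deep breath gives one large belt excursion followed by a dark band. A burst gives repeated tapers in depth with matching repeated bands. Without either pattern, belt slippage could disturb one record and head motion the other, but they would seldom produce the right shapes in both with the right delay.

Subjectivity is the obvious concern, since weak or disorganized breathing will produce borderline cases. However, typical events are large, last tens of seconds to minutes, and appear in two records. Raters also need only decide whether a pattern is present, so one clear example settles a scan. Disagreement should therefore shift prevalence modestly. To manufacture a sex difference, errors would have to differ by sex, and a blinded rater's strictness applies to both. Errors shared equally between the sexes generally shrink a difference. Agreement statistics and separate results for each rater will show the size of this effect.

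Blinding would not remove a physical difference in visibility, such as chest versus abdominal breathing changing belt amplitude. Yet these patterns are recognized by shape relative to each person's own breathing, and the heat map provides a second view. With about 200 people per sex, a detectable gap is roughly 10 to 15 percentage points. Creating that would require a sizeable share of affected people of one sex to be missed in both records across four scans, which is unlikely.

The prevalences should thus approximate the true in-scanner prevalence of clearly expressed patterns, with some undercounting of subtle events. Substantial sex differences should appear in the correct direction, perhaps slightly attenuated, whichever trained rater scores them. Chi-squared tests with each subject counted once are appropriate.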